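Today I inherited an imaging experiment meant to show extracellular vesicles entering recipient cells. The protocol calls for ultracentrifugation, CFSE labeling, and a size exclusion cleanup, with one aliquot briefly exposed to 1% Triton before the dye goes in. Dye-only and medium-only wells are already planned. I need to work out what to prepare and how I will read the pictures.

The natural first move is to count on dark Triton wells. Yet they could look much like untreated wells, even with my other controls clean, because unlysed vesicles and protein aggregates can both be labeled and collected. Evidence on this is sparse, so I will compare my own treated and untreated eluates by fluorescence, particle counts, and electron microscopy. Bilayers would mean incomplete lysis, while fluorescent particles without them would suggest aggregates. If the signal persists unexplained, I will report cell-associated labeled material and leave vesicle uptake an open question.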